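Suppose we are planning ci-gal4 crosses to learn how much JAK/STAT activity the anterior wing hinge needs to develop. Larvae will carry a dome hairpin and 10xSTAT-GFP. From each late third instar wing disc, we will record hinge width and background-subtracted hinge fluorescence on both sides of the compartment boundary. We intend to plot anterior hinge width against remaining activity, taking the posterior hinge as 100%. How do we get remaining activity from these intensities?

Let A₀ and P₀ be the normal anterior and posterior hinge intensities. RNAi leaves a fraction f of the anterior signal, so we measure A = fA₀. We want f.

Now consider the posterior. The pathway restricts expression of its ligand, Unpaired, so anterior knockdown raises upd mRNA. Posterior cells remain responsive, and their signalling rises. Write P = gP₀, where g is the posterior fold change. The within-disc ratio is then

A/P = (f/g) × (A₀/P₀).

Even after correcting for the normal difference between the sides, we obtain f/g. With g above one, this understates remaining activity. If g were two, we would report half the true value. Nor could the ratio reveal g, although the rise is enough to induce ectopic wing tissue.

Separating f from g requires A₀ and P₀, which must come from other discs. The procedure follows.

1. Raise ci-gal4 reporter larvae without the hairpin in parallel.
2. Stain both groups for Nubbin at late third instar, and image Nubbin and GFP at identical settings.
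3. Take A₀ and P₀ as the means of the matching control regions. Calculate f = A/A₀ and g = P/P₀, and normalize hinge widths to controls in the same way.
4. Reject the posterior as a baseline if it is brighter than controls or shows ectopic Nubbin. Accept it for this driver and stage only if it matches.
5. For inhibition without ectopic wing, cross ci-gal4 to UAS-domeΔCYT at 25 °C. This truncated receptor is considered milder, so confirm that f is below one. Expect it to shrink the anterior hinge, bringing wing and notum together, while compartment size stays about normal.
6. If dome RNAi is required, coexpress the truncated receptor with a hairpin against its deleted intracellular region, such as VDRC 106071.

For each genotype, plot control-normalized anterior hinge width against f, and report g alongside it.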